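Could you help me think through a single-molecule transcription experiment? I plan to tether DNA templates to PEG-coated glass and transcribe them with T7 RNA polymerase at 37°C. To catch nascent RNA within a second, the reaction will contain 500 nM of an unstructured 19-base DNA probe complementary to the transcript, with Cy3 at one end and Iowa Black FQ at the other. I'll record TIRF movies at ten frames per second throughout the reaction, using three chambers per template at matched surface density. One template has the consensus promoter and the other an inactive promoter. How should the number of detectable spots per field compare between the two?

The main question is whether one hybridised probe can be seen against 500 nM free probe that has no hairpin to hold its quencher close. That concentration is about 300 molecules per cubic micrometre. With an evanescent depth of roughly 100 nm and a spot area of roughly 0.1 square micrometres, only about three free probes contribute to each spot's background. Single-stranded DNA is also a flexible coil, so its ends approach closely enough for substantial quenching, whereas a 19-base-pair duplex holds them about 6.5 nm apart. Even a rough fivefold brightening on binding leaves the background below one bound probe's signal. Rapid diffusion smooths it over a 100 ms frame, so hiding the spots would take much poorer quenching or much deeper illumination.

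Timing is the other consideration. An unstructured probe and an accessible target can associate at roughly a few million per molar per second, giving capture in about half a second. T7 polymerase moves at roughly 200 nucleotides per second, so a target very near the run-off end could escape unseen. A few hundred bases downstream provide enough time, and shorter dwell times would reduce the catch without favouring the inactive template.

The consensus promoter should therefore give many more detectable spots per field, appearing transiently and repeatedly at template positions as transcripts are made and released. The inactive promoter should give only a low background, mainly from occasional probe sticking. The exact ratio depends on the active template fraction and passivation, and is best measured by counting appearances over equal recording times.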